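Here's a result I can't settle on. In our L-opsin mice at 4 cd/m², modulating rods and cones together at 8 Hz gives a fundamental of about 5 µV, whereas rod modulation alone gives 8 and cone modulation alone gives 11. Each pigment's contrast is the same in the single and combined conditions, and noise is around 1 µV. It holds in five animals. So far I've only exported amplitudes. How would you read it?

Most likely the rod and cone responses are nearly in antiphase at 8 Hz and partly cancel. At 4 cd/m² in these mice, rod modulation can give an inverted, cone-like response nearly as large as the cone one, which would fit. Fundamentals add as vectors, so 8 and 11 µV can give anything from 3 to 19 µV by linear summation alone.

Using 5² = 8² + 11² + 2 × 8 × 11 × cos(φ), your numbers imply a phase difference of about 155°. That could be an inversion with a small timing difference, or a rod lag of about 54 ms (71 ms for the mirror solution of 205°), so I wouldn't quote it as a latency. Any combined amplitude in that range fits some angle, so it still needs testing.

Export the complex Fourier coefficients from your existing recordings, referenced to pigment excitation. For each mouse, add the rod and cone values and compare the sum with the measured combined response. If amplitude and phase agree to within about 2 µV in the complex plane, with no consistent error across animals, linear summation is enough.

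Two other things are worth checking:

- The combined stimulus may not be what you intended. A flipped sign would cause cancellation and still pass the vector test, while LED clipping would alter the contrasts. Check the waveforms with a photodiode, then correct the sign or reduce the modulation.
- If the stimulus is right but the vector sum fails, there may be a nonlinear interaction. Repeat all three conditions at half contrast, where the proportional mismatch should shrink. Simple saturation is unlikely to push the combined response below both single ones.

At the next session, step the relative rod and cone stimulus phase through 360° in 45° increments, repeating the single conditions to track drift. Cancellation predicts a minimum near 3 µV and a maximum near 19 µV. If you only have time for one extra condition, invert the rod modulation, and your 5 µV should rise to about 18 or 19.

The inverted response may not occur in every lab, so check the single conditions at several frequencies. Inversion keeps them about 180° apart, whereas a lag's phase difference grows with frequency. If it's inverted, report it separately from ordinary rod responses. Its origin is unsettled, though a small silencing error is unlikely to give 8 µV.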